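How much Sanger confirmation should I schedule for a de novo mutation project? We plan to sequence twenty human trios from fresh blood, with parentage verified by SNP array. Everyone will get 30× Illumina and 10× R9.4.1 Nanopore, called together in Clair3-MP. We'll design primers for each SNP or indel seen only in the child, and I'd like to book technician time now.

Misassigned parents are the usual fear with trios, but your arrays cover that. Your workload depends more on the step where a thin layer of noisy data is mixed into ample clean data. That can unsettle correct answers, and any search for differences between samples then collects the mistakes. Conflicting Nanopore alleles in a repeat could create an indel in a child or hide one in a parent. Both would look de novo, so you could book weeks of work to chase artefacts.

Settle the calling first. Adding 10× R9.4.1 to 30× Illumina can roughly triple small-variant error, hitting indels hardest, even if training included those depths. That factor won't translate directly into candidate numbers, and other groups' results are mixed, so measure it yourself.

Downsample a truth trio that the model hasn't seen to your coverage. Call each platform alone and both together, score SNPs and indels separately, and count the child-only calls that survive your filters. Unless the joint run is more accurate, use Illumina alone, and book the technician from that callset's candidate count.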